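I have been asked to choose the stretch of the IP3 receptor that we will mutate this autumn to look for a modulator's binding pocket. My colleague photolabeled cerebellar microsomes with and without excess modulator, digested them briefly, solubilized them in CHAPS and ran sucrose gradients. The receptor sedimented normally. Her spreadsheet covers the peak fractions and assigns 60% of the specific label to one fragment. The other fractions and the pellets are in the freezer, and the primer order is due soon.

My choice depends on what that 60% is a share of. So far it describes only label recovered in the peak. A cut receptor could shed a domain in detergent, and since sedimentation goes roughly as mass to the two-thirds power, losing an eighth of the mass would slow it by under a tenth. Our best candidate might be in the freezer. There is little evidence on how often this happens, so I need to look before ordering.

First, I need matched gradients of both digests and of undigested material. I will run every fraction and pellet on gels and detect both label and protein. A receptor blot would miss pieces lacking the epitope.

Next comes the step that matters most: identifying competable bands throughout the gradient by mass spectrometry. The upper fractions contain other microsomal proteins, some of which may bind the modulator. Neither position nor competition tells me whose fragment I am seeing.

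For labeling per unit protein, I will take each fragment's label-to-stain ratio where it sediments and subtract the ratio with competitor. For shares, I will instead sum its competable signal over all fractions, dividing each measurement by the proportion loaded. If shed regions hold a fraction f, the spreadsheet's shares need multiplying by (1 − f). Supposing f were one half, our favorite would hold 30%, and a shed region could outrank it.

I will check the total against undigested receptor. I will also label and digest purified receptor and load it directly. Labeled bands present there but absent from her peak would suggest shedding, though purification may alter labeling or cleavage.

Then I can map labeled and unlabeled fragments together, group precursors with products, and narrow the candidates using unlabeled overlaps, leaving margins around ends estimated from mobility. I will choose mutations in each convincingly labeled region, because distant stretches may form one pocket and stronger labeling need not mean tighter binding.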